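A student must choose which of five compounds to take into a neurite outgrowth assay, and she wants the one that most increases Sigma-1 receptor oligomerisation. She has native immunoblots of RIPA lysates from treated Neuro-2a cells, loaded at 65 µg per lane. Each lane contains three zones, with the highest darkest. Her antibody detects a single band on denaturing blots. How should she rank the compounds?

Rank them by O/(O+P), where O is middle-zone oligomer signal and P is lower-zone protomer signal.

**Why omit the darkest zone?** It is probably background, which a clean denaturing blot cannot rule out. Including it squeezes the compounds' scores together and could hide the best candidate.

**How can she check that?** She should run knockout lysate alongside and also try 25 µg. Background should weaken with less lysate, but persistence in the knockout decides the matter.

**What validates the remaining zones?** Both should vanish in the knockout, and treating cells with a known antagonist should move signal from P into O.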